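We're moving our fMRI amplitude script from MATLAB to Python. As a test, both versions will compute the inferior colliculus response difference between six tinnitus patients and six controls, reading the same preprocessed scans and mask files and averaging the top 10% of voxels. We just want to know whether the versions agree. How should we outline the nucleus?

Twelve people may sound too few, but both programs get identical scans, so sampling error doesn't enter the comparison.

You are, admittedly, fixing one of several reasonable methods, and a result can be repeatable under one yet fail under another. An RNA tail can look rich in uridine by one sequencing method and poor by the next, for unknown reasons. Similarly, a tinnitus increase obtained with hand outlines and top voxels can vanish with a template and fixed voxels, apparently mostly because of the outline, which can affect patients more than controls.

To mislead you, though, that dependence must reach the quantity you interpret. Your group difference may well change with the mask, but both programs read the same mask, so correct versions must agree whichever you choose.

Use whatever outline is handiest, such as an atlas mask. Run both scripts, and confirm that selected voxels, individual amplitudes and the group difference match to numerical precision.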